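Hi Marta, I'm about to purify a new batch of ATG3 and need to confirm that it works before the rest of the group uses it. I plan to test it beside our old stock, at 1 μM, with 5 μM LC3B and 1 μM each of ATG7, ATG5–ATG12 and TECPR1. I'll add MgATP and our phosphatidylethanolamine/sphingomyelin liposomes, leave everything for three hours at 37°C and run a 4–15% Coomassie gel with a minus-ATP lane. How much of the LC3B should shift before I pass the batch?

Don't pass it on the shift alone, because completely dead ATG3 could give you one. In this mixture, ATG7 and ATP turn some LC3B into a soluble form that sits exactly where LC3B-II does, and that happens without any ATG3. Your minus-ATP lane will lack both fast forms, so it will look reassuring either way.

Here is what I would do.

1. Set up four conditions: new ATG3, old ATG3, no ATG3 and no ATP. Use one liposome batch throughout. The tube without ATG3 is your most important comparison, since it shows what a useless prep would look like.
2. When the incubation ends, keep detergent and sample buffer away from the tubes, because you need intact membranes. Spin all four in the TLA100.1 at 68,000 rpm for 15 minutes.
3. Transfer every bit of each supernatant to a fresh tube. Your lipidated protein goes down with the liposomes, leaving LC3B-I and the soluble fast form above. If the liposomes won't pellet well, you'll underestimate activity, so try more time in the rotor or float them instead.
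4. Use sample buffer to bring each pellet and its supernatant to matching final volumes. Run the same volume of each side by side and stain as usual.
5. For each condition, divide the fast pellet band by the total of every LC3B band in both lanes, and multiply by 100. Include the fast supernatant band in that total, but never count it as product.
6. Take the no-ATG3 percentage away from the old and new batches' percentages. That allows for protein that pellets without a lipid attached.

Run a few replicates so that you know your scatter. Pass the new batch if its corrected value is clearly above zero and comparable to that of your working stock.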